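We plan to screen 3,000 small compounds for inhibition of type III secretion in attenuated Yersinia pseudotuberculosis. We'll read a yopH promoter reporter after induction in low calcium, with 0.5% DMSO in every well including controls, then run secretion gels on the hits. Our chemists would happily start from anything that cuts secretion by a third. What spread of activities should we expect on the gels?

Many people would ask first about solvent effects, but your DMSO is matched throughout. I would look instead at how compounds qualify: they must change something that responds to your target only indirectly. If a fraction of normal activity keeps that response at its ceiling, a great deal can be lost before anything shows. Platelets whose myosin motors are mildly inhibited pull with about half their usual force yet keep their shape, probably because building that shape takes little myosin.

Secretion is your pulling force, and the reporter is your cell shape. Expect the true secretion inhibitors on your gels to be mostly strong ones, with few in the modest range. You might conclude that the library lacks modest inhibitors when the first step has discarded them.

In Yersinia, feedback on yop promoters appears to need about 70% inhibition, and reductions of 30–50% can leave expression untouched. Few compounds underpin that boundary, so I can't predict how many you'd miss. A looser cutoff is unlikely to help, and qPCR has the same gap.

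Measure secretion for all 3,000 with a YopM–β-lactamase fusion. After two hours at 37 °C with about 50 µM compound, centrifuge and assay the supernatants with nitrocefin. Set the cutoff from replicate noise, aiming to catch 30% inhibition. Exclude toxicity and β-lactamase inhibition, and send reproducible hits to gels even when their promoter signal is normal.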